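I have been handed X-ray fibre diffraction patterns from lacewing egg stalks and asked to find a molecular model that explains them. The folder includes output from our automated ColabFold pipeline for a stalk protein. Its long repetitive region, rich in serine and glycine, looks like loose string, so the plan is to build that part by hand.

Before building anything, I need to know what AlphaFold2 was given. Our pipeline uses MMseqs2, which can leave this sort of sequence nearly unaligned. The string could simply reflect missing input, and five models fed the same alignment would share the problem.

My first job is to plot the number of non-gap sequences at every position. If the repeats sit in a trough, I will search again with Jackhmmer, since it can retrieve hundreds of times as many sequences.

I will use unmasked pieces under about 1,000 residues with domains intact, merge hits from UniRef90, small BFD and MGnify, and start filtering at 50% query coverage and 20% identity. Once I see that the trough has filled, I will generate five models with eight ensemble passes and relax them with Amber.

A topology that returns in independent runs is worth keeping even near pLDDT 50, although its atomic details are unreliable. The evidence for this approach is thin, and AlphaFold2 can invent solenoids. I will simulate diffraction from any candidate, compare it with our patterns, and report both searches.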